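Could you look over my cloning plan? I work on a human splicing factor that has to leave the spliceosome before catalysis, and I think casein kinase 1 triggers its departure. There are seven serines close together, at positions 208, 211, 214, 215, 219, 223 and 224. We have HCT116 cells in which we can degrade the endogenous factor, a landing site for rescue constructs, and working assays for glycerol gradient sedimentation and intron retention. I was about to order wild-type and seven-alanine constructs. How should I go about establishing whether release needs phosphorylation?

Order some partial mutants in the same batch. These serines may help the factor grip the spliceosome as well as receiving the release signal. With all seven replaced, it could bind long enough to work and then slip off unphosphorylated, so the cells would look normal. Fewer changes may remove the signal while preserving the grip.

1. Change 208, 211 and 214 to alanine together. Their three-residue spacing suits casein kinase 1, but check that choice against conservation and any mapped phosphosites. If those leave no clear favourite, use the two halves of the cluster and an overlapping middle group.
2. Add the pairs 208/211 and 211/214, and the triple plus 215. Also mutate just 215, 219, 223 and 224 to probe their role in binding.
3. Make the seven-alanine construct and one with glutamates at 208, 211 and 214.
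4. Deplete the endogenous protein and compare growth, sedimentation and splicing across all lines at once, including wild-type and empty-vector controls. Confirm similar expression.
5. Pursue whichever mutant is most strongly retained, however few changes it carries. A release block should increase both the bound fraction and unspliced RNA, and overexpressing it may impair normal cells. The glutamate version should ease these defects, although glutamate does not always imitate phosphate.
6. Phosphorylate partial and complete mutants with purified kinase. If the seven-alanine protein takes up less phosphate than a subset mutant yet supports healthier cells, suspect a bypass. Ask whether it washes off at lower salt or keeps leaving after kinase depletion.
7. If the defects are faint, combine the partial mutants with a mild allele of an adjacent subunit that helps eject the factor.

The evidence for this masking comes from a single protein, with looser binding inferred, so step 6 matters. Redundant sites might need all seven changes to show a defect. Even so, a normal seven-alanine line cannot by itself rule out your hypothesis.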